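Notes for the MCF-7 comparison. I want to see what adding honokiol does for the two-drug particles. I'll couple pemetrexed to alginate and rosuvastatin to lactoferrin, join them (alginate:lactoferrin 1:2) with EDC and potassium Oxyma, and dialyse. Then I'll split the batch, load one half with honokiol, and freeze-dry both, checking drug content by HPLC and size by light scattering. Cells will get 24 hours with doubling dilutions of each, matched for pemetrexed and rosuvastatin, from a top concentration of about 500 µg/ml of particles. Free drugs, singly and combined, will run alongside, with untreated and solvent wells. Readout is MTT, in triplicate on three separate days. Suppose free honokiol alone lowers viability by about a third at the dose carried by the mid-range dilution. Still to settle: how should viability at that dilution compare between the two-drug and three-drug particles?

There is no empty-carrier arm, and lactoferrin can affect cell growth. However, both formulations come from one batch and are matched for the conjugated drugs, so the cells receive essentially the same amount of carrier. Any toxicity from it is shared and cannot explain a gap between them.

The three-drug particles should give lower viability. Honokiol is active at this dose and, being physically loaded, needs no bond cleavage for release. If the effects are independent, I expect roughly two-thirds of the two-drug value, for example 40% against 60%. Incomplete release over 24 hours would narrow the gap, but I can attribute the extra loss to adding honokiol.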